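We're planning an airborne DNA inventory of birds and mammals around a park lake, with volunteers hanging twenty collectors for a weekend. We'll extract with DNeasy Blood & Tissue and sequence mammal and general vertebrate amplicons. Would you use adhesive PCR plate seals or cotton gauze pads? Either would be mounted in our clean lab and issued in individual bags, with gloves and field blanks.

Contamination by volunteers is what people usually raise, but your clean assembly, gloves and blanks cover that. The real difference is that one option relies on an adhesive, which will still be there when processing begins. A surface can be excellent at retaining a sample and still compromise the reactions needed to read it.

For seals, the symptom is multiple off-target bands with both kinds of primer. Why this happens is unresolved, and neither another kit nor inhibitor removal rescues it. Your volunteers' weekend would produce libraries of unknown worth.

Take the cotton, and leave it dry. Making it stickier is unlikely to help, since even the best paraffin gauze workflow finds about half as many taxa, although that rough figure may also reflect size and mounting. Keep DNeasy, because much of cotton's benefit depends on it. Fix sterile 7.5 cm pads to decontaminated steel rings, freeze them at −20°C after two days, and lyse each whole for one hour without beads.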